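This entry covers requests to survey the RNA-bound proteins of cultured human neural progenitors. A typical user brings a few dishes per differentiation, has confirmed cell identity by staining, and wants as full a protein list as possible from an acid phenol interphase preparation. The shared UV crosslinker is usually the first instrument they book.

1. Use 0.1% formaldehyde in PBS for 10 minutes at room temperature instead of UV, because irradiation leaves much less protein to identify from small cultures.
2. Add glycine to 125 mM for 5 minutes to stop fixation before extracting.
3. Blot a pilot with and without RNase, since selectivity needs checking in each cell type. Expect hnRNP C to require digestion and actin and histone H3 to be absent.
4. Retest priority hits with UV, because fixation can also retain proteins that bind RNA only through a partner.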